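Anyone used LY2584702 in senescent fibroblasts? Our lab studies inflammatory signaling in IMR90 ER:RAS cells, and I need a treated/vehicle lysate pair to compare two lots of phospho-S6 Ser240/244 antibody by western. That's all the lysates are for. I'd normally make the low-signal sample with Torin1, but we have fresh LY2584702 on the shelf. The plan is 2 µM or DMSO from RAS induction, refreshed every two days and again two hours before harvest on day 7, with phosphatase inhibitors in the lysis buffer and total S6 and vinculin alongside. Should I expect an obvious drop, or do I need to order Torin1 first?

Phosphorylation of S6 at Ser240/244 depends overwhelmingly on the S6 kinases. Torin1 lowers it by inhibiting mTOR upstream, while LY2584702 inhibits S6 kinase directly. Torin1's additional effects on 4E-BP1 and Akt contribute nothing to an antibody comparison, which needs only two lysates containing clearly different amounts of the same epitope.

The most relevant concern in these cells is that induced RAS drives ERK and RSK, providing another route to S6. However, RSK acts mainly on Ser235/236, so that bypass should preserve little signal at Ser240/244. Residual S6K2 activity is also possible, since the compound is best characterized against S6K1. Yet 2 µM is well above the concentrations normally needed to suppress cellular S6 phosphorylation, and a faint remaining band would still leave a useful pair.

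Seven days of treatment could allow drug depletion or feedback activation of upstream signaling. Refreshing every two days limits the former, and the final dose two hours before harvest allows time for recovered phosphorylation to turn over. Feedback may increase phosphorylation of S6 kinase itself, but the inhibitor still blocks its catalytic output.

The vehicle sample must also be bright enough for a drop to show. Although RAS-senescent fibroblasts stop dividing, they generally retain substantial mTORC1 activity, so arrest is no reason to expect a blank control. Phosphatase inhibitors protect that signal during lysis. Prolonged treatment might change ribosome content, but total S6 and vinculin will distinguish reduced phosphorylation from reduced protein or uneven loading. It might also alter the inflammatory phenotype, which has no bearing on this use because both antibody lots will see the same two lysates.

An obvious drop is therefore the expected result. Proceed with the fresh LY2584702 as planned, without ordering Torin1.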